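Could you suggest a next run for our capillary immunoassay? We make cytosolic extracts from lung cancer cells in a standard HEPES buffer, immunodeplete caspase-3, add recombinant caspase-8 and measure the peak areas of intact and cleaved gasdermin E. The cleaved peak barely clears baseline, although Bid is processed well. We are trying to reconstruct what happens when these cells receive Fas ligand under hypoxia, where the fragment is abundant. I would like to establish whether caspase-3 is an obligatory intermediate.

Most people would add more caspase-8 and incubate longer. That leaves the extract at the buffer's pH, whereas your hypoxic cells may be considerably more acidic. Caspase-8 cuts gasdermin E poorly near pH 7.4 but markedly better at 6.5, and good Bid processing cannot reveal that shortfall.

Buffer the depleted extract with 25 mM MES and 25 mM HEPES, and set portions to pH 7.4, 7.0 and 6.5 at 37 °C, checking the complete mixtures. Incubate each with and without 100 nM caspase-8 for 0, 30 and 120 minutes. Compare the cleaved peak divided by the sum of both peaks. Because extracts contain other proteases, confirm any gain with purified proteins, where a caspase inhibitor and the D270A mutation should each eliminate the product.

Then measure intracellular pH during hypoxic Fas stimulation, match the assay to it, and knock down each caspase separately. Both cut at Asp270, so peak position cannot distinguish them. Caspase-8 appears to bypass caspase-3 in acidified cells, but the evidence is thin, so let your knockdowns decide.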